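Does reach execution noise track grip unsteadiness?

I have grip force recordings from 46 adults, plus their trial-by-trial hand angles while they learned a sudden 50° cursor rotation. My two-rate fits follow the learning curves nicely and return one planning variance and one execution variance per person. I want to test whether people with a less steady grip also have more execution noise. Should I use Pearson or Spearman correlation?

Check the variances before using either. Planning noise appears to grow with the fast state x_f, and constant-variance fits count much of that as execution noise, so your correlation could partly reflect learning. Refit with fast planning variance s² + κ²x_f², estimating both s² and κ.

Evidence for this is limited, so also fit error-dependent execution noise. Subtract the noise-free trajectories, average lag-one autocovariance across people in 21-trial windows, and compare with each model's simulations. Extra planning noise raises it after rotation onset, while extra execution noise lowers it. This discriminates better than AIC. Then correlate the supported model's estimates.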